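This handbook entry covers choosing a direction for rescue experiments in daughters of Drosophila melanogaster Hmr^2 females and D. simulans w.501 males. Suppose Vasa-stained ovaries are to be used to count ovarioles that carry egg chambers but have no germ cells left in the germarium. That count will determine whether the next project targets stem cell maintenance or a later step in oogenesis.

Base this decision on an anti-Vasa antibody validated against both parental species.

1. Set aside the DSHB rat monoclonal. In this cross it misses germ cells through stage 3 but stains older chambers, so an occupied ovariole can appear to have exhausted its stem cells.
2. Confirm that a cross-reactive rabbit polyclonal stains melanogaster and simulans germaria, because it must detect either protein.
3. Set imaging on hybrid germaria and count them. Expect most to be truly empty.
4. Choose the project from these counts, treating only germaria negative with the polyclonal as depleted.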